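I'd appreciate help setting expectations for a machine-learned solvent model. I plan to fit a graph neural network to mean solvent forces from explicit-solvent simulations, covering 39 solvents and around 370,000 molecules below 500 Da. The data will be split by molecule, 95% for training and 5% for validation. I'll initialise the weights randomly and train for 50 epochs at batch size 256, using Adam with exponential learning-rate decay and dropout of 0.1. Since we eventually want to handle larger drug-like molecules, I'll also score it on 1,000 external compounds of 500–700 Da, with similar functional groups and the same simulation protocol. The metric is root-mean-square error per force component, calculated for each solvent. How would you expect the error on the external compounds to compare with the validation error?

The detail that stands out is that your metric is per force component. Total solvation energy errors tend to grow with molecular size, but this error is averaged over atoms, and the mean solvent force on an atom depends mostly on its nearby surroundings. With similar functional groups, a 600 Da compound largely presents environments the network has already seen. The shared simulation protocol should also give a comparable noise floor in the reference forces.

What larger molecules add is more folding, buried atoms and longer-range electrostatics, which small molecules sample less well and a finite cutoff captures imperfectly. That should push the error up somewhat, although the step from 500 to 700 Da is modest.

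Could a single random initialisation mislead you? It would have to shift the external error substantially relative to the validation error. With about 350,000 training molecules, each supplying many force labels, and a decaying learning rate, I'd expect aggregate errors to vary by only a few percent between seeds, as a rough estimate. The same weights are scored on both sets, so much of that variation is shared and shouldn't change the comparison.

Expect the external RMSE to be close to the validation RMSE, probably slightly higher, roughly by zero to a few tens of percent. The solvents should keep much the same ranking, with water and other strongly hydrogen-bonding solvents tending to have the largest absolute errors in both sets.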